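A mother mouse beside her pups may leave every marble unburied, although other mice bury about half. Researchers who merely trim the usual baseline still expect too much, and may mistake the low counts for an uninformative drug. In general, a lightly adjusted benchmark keeps predictions too near the group that supplied it.

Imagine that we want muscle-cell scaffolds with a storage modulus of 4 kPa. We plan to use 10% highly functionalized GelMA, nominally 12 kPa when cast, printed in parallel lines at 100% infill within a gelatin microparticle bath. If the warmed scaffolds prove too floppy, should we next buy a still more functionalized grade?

Match the parts before answering.

| Marble test | Scaffold |
|---|---|
| Ordinary mice | Cast gel |
| Mothers with pups | Bath prints |
| Trimmed baseline | Threefold softening allowance |
| Blaming the drug | Blaming the grade |

The 4 kPa forecast is too high, and a new grade is unlikely to close the gap.

Bath printing can cut the modulus over 16-fold, outweighing functionalization, probably through pores where particles melt out. On the sparse evidence available, divide by 15–20 and anticipate 0.6–0.8 kPa. Before buying anything, measure three independent print batches, freed of bath, beside castings at 37 °C. If only the prints fall short, reconsider the fabrication route, and test any reformulation in printed form.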